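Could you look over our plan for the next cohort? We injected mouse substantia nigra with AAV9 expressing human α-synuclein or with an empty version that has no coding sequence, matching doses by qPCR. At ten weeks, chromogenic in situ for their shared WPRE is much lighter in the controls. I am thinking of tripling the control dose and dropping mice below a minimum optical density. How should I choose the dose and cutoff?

Judge those injections by how far the label spreads before changing anything. Using uninjected tissue as background, set a threshold that retains single puncta. Outline the territory containing labeled cells on serial sections, then divide its area inside the nigra by total nigral area. Avoid positive-pixel area, which rewards filled cells.

Lighter controls are what I would predict. A transcript with no reading frame tends to appear as dots, probably through nuclear retention or faster decay, while a coding transcript fills the cell. The control can stay paler even at a higher dose, and even when synuclein has killed many neurons. Evidence for this is limited, so look for the two patterns under high power with a nuclear counterstain.

Drop the shared cutoff. Puncta throughout the nigra fit successful delivery, whereas missing or misplaced label needs investigating. Don't triple the dose to darken the slides, because you could cause gliosis in your controls. Match the stocks by droplet digital PCR, since qPCR can differ about twofold, and measure tissue vector DNA in extra mice before degeneration starts.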